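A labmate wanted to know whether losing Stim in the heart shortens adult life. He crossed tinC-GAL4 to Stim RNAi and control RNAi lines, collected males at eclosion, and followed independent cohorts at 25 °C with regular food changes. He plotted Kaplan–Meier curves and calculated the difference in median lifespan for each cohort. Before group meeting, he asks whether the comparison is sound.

His comparison is sound. Stim lifespan deficits become inflated when the driver is 4xhand-GAL4, which also damages the wings, probably by acting in the wing hearts. Those experiments call for clipping both knockdown and control flies on the day they emerge. He used tinC-GAL4, however, which spares the wings, so that extra source of deaths is absent and clipping would only add handling. He should present the control median minus the knockdown median as calculated, with the variation among cohorts and the usual log-rank test.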